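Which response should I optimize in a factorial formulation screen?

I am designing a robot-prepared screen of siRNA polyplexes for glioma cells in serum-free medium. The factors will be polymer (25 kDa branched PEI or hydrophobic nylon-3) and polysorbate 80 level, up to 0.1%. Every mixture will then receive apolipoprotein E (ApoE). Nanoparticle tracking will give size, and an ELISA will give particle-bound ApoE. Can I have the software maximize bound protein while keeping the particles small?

Make delivery to cells the response. With either polymer, 0.1% polysorbate 80 followed by ApoE leaves these cultures with no more uptake than free siRNA gives. The same treatment increases the ApoE seen on a gel, and an ELISA would still only measure binding. Your size constraint might catch the nylon-3 particles, which get larger and more varied, but the PEI ones look nearly normal.

Rebuild the screen around surfactant-free preparations:

1. Assemble the polyplexes for 30 minutes in 10 mM HEPES at pH 7.2. Use seven protonatable amines per phosphate for PEI and five for nylon-3.
2. Make ApoE a factor, either absent or added directly to 12.5 µg/mL, with an hour at room temperature.
3. Include free siRNA. If you keep any surfactant conditions, cross each with both ApoE levels. Your present design can't separate the surfactant's own effect from its effect on the coating.
4. Give cells in 24-well plates 50 pmol of labelled siRNA per well, for 24 hours in serum-free medium.
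5. Add trypan blue and read by flow cytometry. Without quenching, nylon-3 gets credit for material on the cell surface.
6. Assay knockdown, using scrambled siRNA as the reference.

Direct coating should lift uptake by around 70% for nylon-3 and 15% for PEI. Don't expect clear knockdown from PEI. Bare nylon-3 cuts the transcript by about a third, with a less certain improvement from ApoE.

Don't assume that the software will find a safe intermediate polysorbate level. Lower concentrations destabilize PEI polyplexes in buffer. Nylon-3 holds its size at those levels, but whether uptake returns is an open question. Nor is the mechanism known, although polysorbate alone is enough to block PEI uptake.

Discard any surfactant condition that drags uptake toward free siRNA, and advance an ApoE formulation only when it beats its uncoated partner on knockdown.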